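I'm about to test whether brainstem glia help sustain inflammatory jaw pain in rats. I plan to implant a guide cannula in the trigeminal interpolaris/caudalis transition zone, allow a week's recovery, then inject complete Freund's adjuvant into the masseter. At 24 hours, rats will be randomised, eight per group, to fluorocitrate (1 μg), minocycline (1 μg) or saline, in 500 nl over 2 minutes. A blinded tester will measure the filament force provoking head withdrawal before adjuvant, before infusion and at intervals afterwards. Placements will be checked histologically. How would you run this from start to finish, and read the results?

The first consideration is what actually enters the syringe. Fluorocitrate is commonly supplied as a barium salt, and barium blocks potassium channels, so it should be precipitated with sulfate and removed before neutralisation. Minocycline hydrochloride is acidic and degrades in solution, so it should be freshly prepared, protected from light and matched to its vehicle for pH. These routine steps make formulation artefacts unlikely.

After infusion, some drug can track up the cannula and the rest diffuses outward. A 500 nl volume occupies a sphere roughly 1 mm across, and spreads further through the extracellular space. Leaving the injector in place for a minute or two limits reflux. Spread into neighbouring trigeminal tissue is likely, but this limits anatomical precision without undermining a conclusion about brainstem glia.

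The last destination is the cell. Glia take up fluorocitrate preferentially, but 1 µg is roughly 2 to 5 nmol, depending on whether salt or acid is weighed, which is enough to put its selectivity in doubt. Minocycline also has neuronal actions. General neuronal suppression large enough to mimic relief should raise normal thresholds or impair movement, so uninflamed drug-treated rats, motor checks and neuronal staining would help distinguish it. Agreement between two differently acting drugs makes this explanation less likely, especially if their effects reverse.

In practice, rats should be habituated, tested at baseline after surgical recovery, given about 0.05 ml adjuvant and confirmed hypersensitive at 24 hours. After randomisation and infusion, thresholds can be measured at about 30, 60 and 120 minutes, then 4 and 24 hours. Log thresholds should be compared by treatment and time, with misplaced cannulas excluded blind. The likeliest result is a partial, temporary recovery with both drugs while saline rats remain hypersensitive. With normal responses preserved, that supports a local glial contribution to sustaining hypersensitivity, without cleanly separating astrocytes from microglia.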